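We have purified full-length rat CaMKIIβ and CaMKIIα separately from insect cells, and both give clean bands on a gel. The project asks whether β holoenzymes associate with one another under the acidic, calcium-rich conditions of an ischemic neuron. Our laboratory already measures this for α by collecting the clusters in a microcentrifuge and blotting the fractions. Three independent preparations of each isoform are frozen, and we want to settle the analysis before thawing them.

The primary outcome will be induced β pelleting at 100,000 × g. The 16,000 × g spin that suits α leaves most β clusters suspended, probably because they are smaller or less dense, and so risks a false negative. Controls can measure the background from a harder spin, but no calculation restores uncollected clusters.

Stocks will be pre-cleared at 100,000 × g for 45 min at 4 °C. Kinase at 0.5 µM will be incubated for 5 min at room temperature in low-salt buffer, pH 6.4, containing 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Controls will use pH 7.4 and EGTA, without calcium, calmodulin or ADP.

After spinning equal volumes at 100,000 × g for 30 min at 4 °C, we will report pellet/(pellet + supernatant) for both conditions, plus their ratio. If controls mostly pellet, we will recheck the stock and shorten the spin, since these settings are not a proven optimum.

Parallel reactions at 16,000 × g will include α as a positive control. An increase confined to the higher force will suggest smaller or looser clusters, without directly measuring their size.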